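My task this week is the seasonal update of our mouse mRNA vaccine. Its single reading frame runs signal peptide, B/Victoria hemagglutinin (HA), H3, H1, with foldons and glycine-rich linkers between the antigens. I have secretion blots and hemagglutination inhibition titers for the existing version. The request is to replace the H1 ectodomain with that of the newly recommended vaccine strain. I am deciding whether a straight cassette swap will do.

I would worry about layout if this edit put a domain ahead of B HA, since that can lower titers against B and sometimes its neighbor, even with foldons and long linkers. Here B still directly follows the signal peptide, and I am only replacing the last antigen, so that concern does not apply.

I will make the straight swap and leave the junctions alone. As with any update, I will confirm full-length secretion and compare mouse titers alongside the existing vaccine, covering B, H3 and both H1 strains.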